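A score built from several responses understates any change confined to one of them.

Consider an illusion in which a person's visible hand and a rubber hand are brushed together, and both seem to be theirs. Using a wrong-sided rubber hand weakens that ownership, while the feeling of touch on both appears to remain. Averaging the two ratings can hide the loss.

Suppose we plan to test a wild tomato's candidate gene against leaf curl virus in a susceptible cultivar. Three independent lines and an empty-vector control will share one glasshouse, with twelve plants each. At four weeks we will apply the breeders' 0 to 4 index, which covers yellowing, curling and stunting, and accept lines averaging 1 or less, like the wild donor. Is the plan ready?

The index also packs distinct responses into one number, so the unmoved ones could mask the rest.

| Illusion | Tomato test |
|---|---|
| Switching the hand's side | Adding the gene |
| Ownership, which falls | A symptom that eases |
| Touch, which remains | A symptom that persists |
| Averaged rating | Breeders' index |

The likely error is rejecting a useful gene. In Arabidopsis, a single transferred gene can largely remove yellowing and cut geminivirus DNA at least tenfold, yet barely alter curling. In tomato, such a split is only a suspicion, and we cannot name the responsive symptom beforehand.

Revise the plan to find out. Rate all three symptoms individually, blind, against mock-inoculated plants of each line, at two weeks as well as four. Measure viral DNA by qPCR. Drop the donor-based cutoff, and accept the gene if independent lines repeatedly show less virus and at least one milder symptom than the empty-vector control.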